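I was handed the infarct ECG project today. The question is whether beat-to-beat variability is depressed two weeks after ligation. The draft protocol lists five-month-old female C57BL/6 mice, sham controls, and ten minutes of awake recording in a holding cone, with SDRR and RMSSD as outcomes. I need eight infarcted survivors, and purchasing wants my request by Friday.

A rushed run could report "no autonomic change" simply because restrained C57BL/6 mice have almost no variability to lose. I want C57BL/6 × 129 F1 hybrids, whose baseline is three to four times higher and can fall around 60–80%. With about half dying after ligation, I'll pencil in sixteen females, plus shams. This doesn't hold in every lab, so I'll first record both backgrounds in our cones, after our acclimatisation, and confirm a severalfold gap. That pilot's spread will set my final numbers, powered for a smaller drop.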